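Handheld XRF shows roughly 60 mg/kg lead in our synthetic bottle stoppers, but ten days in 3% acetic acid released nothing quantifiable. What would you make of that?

Most likely the lead is real but held where acid can't extract it, for example in a filler or pigment within the polymer. XRF measures what is present, while the acid test measures what comes out into acid, so the two results are quite compatible.

I would check three things before closing the matter:

- Match the test to the contents. Some rubbers and thermoplastic elastomers release almost no lead into acid yet fail in 50% ethanol. For alcoholic or dairy contents, also run ten days at 40 °C in 50% ethanol, with its own blank, and judge by the higher result. Test with the product to confirm a failure, or if you bottle spirits or oils, which can swell a stopper.
- Confirm the content by microwave digestion and ICP, because handheld XRF can be biased on small, curved or foamed pieces. For a quick check, use plastics mode, keep the bench out of the beam and look for both lead lines, at 10.55 and 12.61 keV.
- Make sure the migration quantification limit, converted to your smallest bottle volume, is comfortably below the limit you must meet, and that a spiked extract recovers properly.

If these hold, migration is not a concern under the conditions tested, with acid alone covering only acidic, aqueous contents. Content limits apply separately, though. EU and many US state packaging rules cap lead, cadmium, mercury and hexavalent chromium at 100 mg/kg combined, so measure the other metals in the same digest. It is also worth asking the supplier which ingredient carries the lead, since 60 mg/kg leaves little room for variation between batches.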